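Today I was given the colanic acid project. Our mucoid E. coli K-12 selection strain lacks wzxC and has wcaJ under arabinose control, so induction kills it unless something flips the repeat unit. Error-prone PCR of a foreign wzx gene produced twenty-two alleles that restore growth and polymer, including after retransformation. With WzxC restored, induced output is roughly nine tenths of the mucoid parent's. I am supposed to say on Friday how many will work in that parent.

I am tempted to say nearly all, since the parent makes only a little more. But I would be using WzxC's performance to estimate the strain on a much weaker protein. My variants could be surviving on a fraction of normal transport, with no margin left. Most might fail once wcaJ is under its own promoter.

Before Friday I can measure their polymer per cell mass against both WzxC strains and inspect colonies and cell shape. That will flag doubtful ones, though it will not give me a count.

For the count, I need the parent with wcaJ untouched and inducible wzxC elsewhere. Keeping inducer present to avoid suppressors, I will swap each of the twenty-two into the wzxC locus, leaving its expression signals intact. Then I will spot dilutions with and without inducer and compare counts and sizes, using WzxC and the unmutated foreign gene as controls. Any that pass must also grow and make colanic acid after I delete the inducible copy.

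My slide will say that twenty-two rescue on arabinose and that transfer remains untested.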